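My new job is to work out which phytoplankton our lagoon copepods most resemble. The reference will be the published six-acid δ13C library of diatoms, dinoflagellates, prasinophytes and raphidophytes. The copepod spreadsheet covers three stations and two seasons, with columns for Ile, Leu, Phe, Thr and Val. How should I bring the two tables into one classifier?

The tables don't quite match, and keeping only their common columns means borrowing a model with one input removed. That does damage when the discarded input is what holds two classes apart. In this library, that input is isoleucine: without it, diatoms and prasinophytes overlap too much for a consumer's label to mean anything.

But Ile is in my spreadsheet. The absent column is Lys, which helps a little, and all four groups in this library still separate without it. Nothing indispensable is being lost.

So I'll simply use the five shared amino acids. I'll centre each culture and copepod on its own mean across those five, fit the discriminant model with the usual cross-validation, and report which group each copepod resembles.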